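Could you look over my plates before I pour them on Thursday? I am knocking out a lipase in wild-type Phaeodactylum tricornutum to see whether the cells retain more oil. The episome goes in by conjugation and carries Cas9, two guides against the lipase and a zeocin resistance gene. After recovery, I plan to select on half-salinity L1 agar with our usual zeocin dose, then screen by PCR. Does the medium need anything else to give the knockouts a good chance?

Your selection is for zeocin resistance, and both guides target the lipase, so the cells you want will still have working adenine phosphoribosyltransferase (APT). Your usual plates are right.

A supplement matters when you disrupt APT and select on 10 µM 2-fluoroadenine. In that case, 5 µg/ml adenine substantially raises the recovery of knockouts while the drug continues to kill unedited cells. You are neither disrupting APT nor using that drug. There is no reason to expect a benefit, and that much adenine harms cells with the enzyme intact, so leave it out.

Pour the half-salinity L1 with your established zeocin dose on Thursday. Give the cells their normal recovery, then spread a couple of dilutions so that you can pick separate colonies. Put unconjugated diatoms on zeocin to confirm that they die, and on plain agar to confirm that they were healthy.

Resistance only indicates that the episome arrived. Amplify and sequence the lipase locus, restreak any colonies that look mixed, and confirm that both alleles are disrupted before measuring oil.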